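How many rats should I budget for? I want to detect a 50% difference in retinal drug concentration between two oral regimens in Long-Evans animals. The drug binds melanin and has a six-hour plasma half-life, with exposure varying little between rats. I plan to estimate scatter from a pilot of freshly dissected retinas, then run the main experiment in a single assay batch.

Variable absorption is the usual worry with oral dosing, but your consistent exposure sets that aside.

Before counting animals, look at the error you accept by keeping specimens chemically untouched. Across many fields, people tolerate a poorer method because they presume the alternative destroys their analyte, when plenty may persist. Ubiquitin's supposedly fragile link to cysteine is an example: given abundant conjugate and no reducing agent, enough withstands boiling and digestion for mass spectrometry to identify it.

For you, the overlooked option is fixation. Fresh retinas from these pigmented rats will tend to carry uneven scraps of drug-rich tissue. At a hundredfold concentration difference, each 1% adds about as much drug as the retina itself contains. Your pilot would partly measure dissection quality, and extra animals would never remove the upward bias.

Briefly fixed eyes peel more cleanly and lose much less drug than diffusion would suggest. Nobody knows why, and few compounds have been checked, but expect roughly fresh values in pigmented rats. Draw any fluids before removing the eyes, then fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Budget a few additional rats to compare one fixed eye with one fresh, keeping retina, pigment epithelium-choroid and sclera together. If recovery holds, calculate your group size from the scatter among fixed retinas.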